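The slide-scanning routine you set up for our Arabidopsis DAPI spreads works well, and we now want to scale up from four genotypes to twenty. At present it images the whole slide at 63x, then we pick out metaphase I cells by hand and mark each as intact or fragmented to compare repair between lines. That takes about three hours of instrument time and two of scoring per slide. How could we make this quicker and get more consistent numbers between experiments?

Before scaling up, change the stage you score. Broken chromosomes can look whole at metaphase I and even anaphase I, probably because sister cohesion holds the pieces together, so your current scores can overestimate repair. Compare lines at anaphase II to early telophase II, once sisters have separated, and tally meiosis I separately. Rescore your four genotypes first to see how much this matters.

For speed, switch to a two-pass scan: survey the slide at 10x or 20x, find candidate cells automatically, and revisit only those at 63x. A 20x survey needs about a tenth as many fields, so 30 to 45 minutes per slide is a reasonable target.

Your hand-picked cells, plus second-division examples from existing scans, can train the detector, using ilastik or a small neural network, once downsampled to match the survey. Include plenty of fragmented examples, and check a few fully scanned slides for missed cells, because a detector that prefers tidy figures will flatter your worst lines. If automatic detection struggles, clicking candidates on the overview still saves most of the instrument time.

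Take a short stack at each position, about five planes 0.5 µm apart, and stop at roughly 50 randomly chosen anaphase II to early telophase II cells per genotype. Use at least three plants and treat the plant as the replicate. Staging buds beforehand and spreading within a small marked area will shorten the scan further.

For consistency, score shuffled, unlabelled crops against a reference gallery of intact, mild, severe and unscorable cells. Keep exposure fixed, spread genotypes across batches, include wild type and a known fragmenting line each time, and have a second person rescore 10%.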